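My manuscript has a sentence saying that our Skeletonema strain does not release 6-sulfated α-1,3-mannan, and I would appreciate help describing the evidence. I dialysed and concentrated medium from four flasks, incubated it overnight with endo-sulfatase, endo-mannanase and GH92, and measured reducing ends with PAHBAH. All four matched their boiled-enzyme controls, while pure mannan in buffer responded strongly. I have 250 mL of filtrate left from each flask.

Replace that sentence with "the assay was inconclusive" until you retest. Your standard shows that the enzymes work in buffer, yet they can do nothing in dialysed exudate, possibly because other sulfated glycans bind them. This rests on limited observation, but four matching flasks cannot rule it out.

Use the leftover filtrate for anion exchange. Map the mannose-rich salt fractions by acid hydrolysis, taking a 1.35 M NaCl wash and 2.5 M elution as your first guess. After desalting, repeat the controlled digest with 0.01–0.1 mg/mL enzymes in 10 mM MOPS (pH 7.5), 0.5 M NaCl and sea salts.

Keep PAHBAH, because it responds to mannose-6-sulfate, the dominant product. Measuring free mannose would need an extra, exo-acting sulfatase.

If a signal appears, calibrate against digested standard and divide the eluate's mannan mass by both fractional column recovery and culture volume. If none appears, compare a mannan spike in eluate with one in buffer. Matching gains justify "not detected" for this particular structure, while a shortfall means more cleanup.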